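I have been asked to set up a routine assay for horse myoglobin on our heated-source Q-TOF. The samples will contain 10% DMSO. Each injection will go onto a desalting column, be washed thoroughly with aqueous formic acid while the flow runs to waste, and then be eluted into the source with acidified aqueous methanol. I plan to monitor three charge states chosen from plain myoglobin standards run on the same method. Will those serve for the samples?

The DMSO gives me pause. In heated electrospray of small, acid-unfolded proteins, more than about 3% lowers average charge, by one to three near 15%, so narrow windows can miss the strongest peaks. Labs differ on this, so if I were spraying DMSO I would check with and without it. But my wash sends the DMSO to waste before the myoglobin elutes. Samples and standards therefore reach the source in the same DMSO-free solvent. I will keep the three charge states from the plain standards and set up the assay.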